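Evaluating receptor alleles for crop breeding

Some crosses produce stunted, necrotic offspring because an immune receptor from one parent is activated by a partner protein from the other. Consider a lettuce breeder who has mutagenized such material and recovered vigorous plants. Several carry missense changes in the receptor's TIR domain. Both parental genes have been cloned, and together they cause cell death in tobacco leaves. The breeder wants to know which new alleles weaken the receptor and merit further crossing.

Each allele should be assayed both as an isolated TIR fragment and as a complete receptor with its partner. Testing only the pair risks discarding useful alleles, since a defective domain may still support death in that setting. High expression may compensate for the defect, or the complex may signal differently from the fragment.

Begin by identifying a tagged wild-type fragment that consistently kills tobacco tissue unaided. If none does, the fragment assay cannot be used. Introduce each substitution into both constructs, then infiltrate the fragment by itself and the complete receptor with its activating partner. Include the corresponding wild type and a negative control on each leaf. Harvest immunoblot samples before collapse, and assess death after roughly three days.

An allele is impaired when either assay shows a consistent reduction in death with normal protein abundance. Failure in both is the strongest evidence, but failure of the fragment alone also counts.

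Experience with this approach is narrow, and fragments may be sensitive to changes that whole plants tolerate. Include a known neutral variant where possible, and check that restored vigor segregates with the allele.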